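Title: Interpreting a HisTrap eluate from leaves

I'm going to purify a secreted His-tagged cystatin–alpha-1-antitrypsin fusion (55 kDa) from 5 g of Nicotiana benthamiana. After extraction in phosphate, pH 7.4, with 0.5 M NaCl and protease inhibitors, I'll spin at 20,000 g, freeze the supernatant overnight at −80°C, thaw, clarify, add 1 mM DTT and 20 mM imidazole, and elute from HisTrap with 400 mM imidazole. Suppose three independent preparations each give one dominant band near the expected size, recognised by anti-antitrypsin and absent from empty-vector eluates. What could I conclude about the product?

I have a band that is retained on nickel, runs near the predicted size, reacts with anti-antitrypsin and depends on the construct. The obvious impostor at 55 kDa in leaves is the Rubisco large subunit, but it should appear in the empty-vector eluate too, and it would not explain the antibody signal.

Could the freeze and thaw send my fusion into the discarded pellet? Freezing does precipitate some leaf protein, and phosphate buffer can acidify as it freezes, so some loss is possible. To undermine the identification, though, it would have to remove the fusion and leave a different construct-dependent, immunoreactive protein of the same size. A dominant band in three preparations shows that a useful amount stays soluble. Any loss affects my yield, and I would only need to blot the pellet if I wanted to measure recovery.

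I also wonder how intact the protein is, since the secretory pathway and apoplast contain proteases that extraction inhibitors cannot act on retrospectively. Extensive cleavage between the partners should give smaller products or separate antitrypsin from the tag, depending on where the tag sits, so a dominant band of about the right size argues against that in the recovered material. A nick in antitrypsin's exposed reactive loop is harder to exclude. It removes only about 4 kDa on a denaturing gel, which glycosylation could mask, and it abolishes inhibition. That is a real possibility in leaves, but it bears on activity and leaves the identification standing.

I could conclude that the plants reproducibly make the fusion, and that this procedure recovers it in soluble, approximately full-length form as the main protein in the eluate. Before calling it fully intact or functional, I would check its mass after deglycosylation and test inhibition of elastase and papain for the two halves.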